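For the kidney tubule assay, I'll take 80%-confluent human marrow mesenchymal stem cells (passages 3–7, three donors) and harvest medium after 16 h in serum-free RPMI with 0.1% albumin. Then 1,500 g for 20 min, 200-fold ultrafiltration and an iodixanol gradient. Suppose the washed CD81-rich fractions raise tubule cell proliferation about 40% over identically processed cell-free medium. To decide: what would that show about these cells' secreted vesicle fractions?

Let's follow the material from the flask. Over 16 hours, the cells release vesicles and soluble proteins, and any dying cells add fragments. Could starvation make those fragments the main product? We would need substantial death, or exceptionally potent debris. Subconfluent marrow stromal cells generally tolerate an overnight serum-free period well, so we expect only a small dying minority. A viability count at harvest would document that, but there is no particular reason to expect a large problem.

At 1,500 g we leave behind detached cells and most large apoptotic bodies. Ultrafiltration loses some vesicles to the membrane and concentrates the rest along with albumin and other large proteins. The gradient then separates most soluble protein from the CD81-rich material, and washing removes more protein and most of the iodixanol. Those losses mainly reduce our yield. Any albumin or iodixanol that reaches the tubule cells also arrives in the processed cell-free control, so it is unlikely to explain the 40% difference.

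What remains is a vesicle-enriched preparation, which may include some tightly associated or co-migrating cell products. That would matter if we assigned the effect to exosomes specifically or to a particular cargo, but our claim is about the fractions.

So we can conclude that the CD81-rich vesicle fractions released by these cells, under these collection conditions, stimulate tubule cell proliferation in vitro by about 40% at the dose tested. Starvation debris is unlikely to overturn that reading, and identifying the active component is a separate experiment.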